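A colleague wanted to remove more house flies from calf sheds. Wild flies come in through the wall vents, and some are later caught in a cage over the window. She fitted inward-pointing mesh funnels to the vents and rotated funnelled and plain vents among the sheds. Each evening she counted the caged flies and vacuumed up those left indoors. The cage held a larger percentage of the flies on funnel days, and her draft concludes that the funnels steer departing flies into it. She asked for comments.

The conclusion has to wait for the counts. Her percentage is T/(T+R), where T is the cage count and R is the number left indoors. Funnels that stop flies leaving may also discourage them from coming in. Starting from an even split, losing a little over half of R adds about 20 points without one extra fly being caged. Neither rotating the sheds nor obtaining a small P value distinguishes that from steering.

She should revise the analysis as follows.

1. List T, R and T+R per shed-day for each vent type, keeping house flies apart from other species.
2. Estimate the funnelled-to-plain ratio of each count with a confidence interval, for example by negative binomial regression allowing for shed, occupancy and date. The ratio for T matters most, because it says whether the cage removed more flies.
3. Divide the pooled cage ratio by the pooled indoor ratio. This equals the odds ratio of her pooled percentage, and its two components show which count moved it.
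4. Choose the conclusion last. If T is flat or lower and R falls, she should write that fewer flies were found indoors, with no demonstrated gain in capture. A smaller total despite blocked exits suggests restricted entry. If T rises while the total holds or grows, steering is plausible.

Any percentage calculated against control sheds needs the same treatment, since putting funnels on the controls alters that denominator too. Farmers should be given the figure for vents like their own, with a note that it omits flies that escaped uncounted.

She did not measure entry, so restricted entry can only be a possible explanation, and a wide interval for T would leave room for a real benefit. This caution comes from limited mosquito work, with mixed results between laboratories. Her own counts must show whether it carries over to flies.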